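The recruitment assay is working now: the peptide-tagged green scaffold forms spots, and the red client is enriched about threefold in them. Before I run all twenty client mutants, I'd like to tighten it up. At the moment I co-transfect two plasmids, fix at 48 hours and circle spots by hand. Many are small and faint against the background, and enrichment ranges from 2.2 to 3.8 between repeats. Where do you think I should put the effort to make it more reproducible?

Put the effort into automated spot measurement first. With small, faint spots, slight changes in outline or background shift the ratio considerably, and you can test this on images you already have.

- In CellProfiler or Fiji, detect spots using only the green channel, with one fixed rule and a minimum size, so client brightness can't bias selection.
- Subtract camera background, then divide red intensity in each spot's core by that in a nearby cytoplasmic ring.
- Take a median per cell, and treat each independent transfection as the replicate.

If the old repeats now agree, start the mutants. Otherwise, plot enrichment against each cell's green and red levels. A trend points to co-transfection variability, so restrict analysis to a fixed expression window. If that loses too many cells, make a stable scaffold line and transfect only the client, keeping its level low to avoid saturation.

If most spots fail the size cutoff, improve the granules themselves, because spots near the resolution limit underestimate enrichment. Try more scaffold DNA first, then a more strongly assembling peptide. If yours is a short β-sheet tag, try a tetrameric green protein such as Azami-Green before changing peptides, as it may cross-link small clusters into larger granules. Such tags can also assemble poorly at the extreme C-terminus, so if yours sits there, try it at the N-terminus or followed by HA.

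For the screen, keep fixation and microscope settings constant, and aim for 30 cells per mutant in three repeats. Include wild type, red protein alone and a green-only bleed-through control in every batch, and report mutants relative to that day's wild type.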